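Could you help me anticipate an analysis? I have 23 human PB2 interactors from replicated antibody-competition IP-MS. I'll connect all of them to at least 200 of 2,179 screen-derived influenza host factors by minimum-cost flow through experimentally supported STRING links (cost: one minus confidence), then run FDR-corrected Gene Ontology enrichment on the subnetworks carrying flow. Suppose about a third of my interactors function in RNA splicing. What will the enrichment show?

Minimum-cost flow favours short, high-confidence paths, and every one of your interactors must contribute. Spliceosomal proteins have many strong experimental links to each other, so your seven or eight splicing factors will recruit their neighbours on the way to screen hits. Generic hubs may carry some flow, but they are unlikely to displace these cheap local routes.

Expect RNA splicing and mRNA processing to rank among the strongest terms and survive FDR correction, probably alongside related RNA export terms and smaller modules around your other interactors. The splicing signal will largely extend what is already in your input, with the network identifying which screen-derived factors lie close to it.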